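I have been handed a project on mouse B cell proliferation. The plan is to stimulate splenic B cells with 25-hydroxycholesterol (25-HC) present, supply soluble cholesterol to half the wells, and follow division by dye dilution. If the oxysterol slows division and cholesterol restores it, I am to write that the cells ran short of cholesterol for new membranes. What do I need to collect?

I need RNA too. In activated human CD4+ T cells, soluble cholesterol restores the SREBP-2 target transcripts that 25-HC represses, so the block itself lifts. For mouse B cells I cannot assume either outcome, and division alone won't tell me. Persistent repression would make bypass likely, whereas recovery would call for carrier-only and statin-plus-cholesterol tests before I claim a shortage. I will split each spleen across vehicle, 25-HC, cholesterol and both, and measure Ldlr, Hmgcs1, Fdft1 and Dhcr7 by qPCR against 18S, relative to vehicle, before drafting that sentence.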